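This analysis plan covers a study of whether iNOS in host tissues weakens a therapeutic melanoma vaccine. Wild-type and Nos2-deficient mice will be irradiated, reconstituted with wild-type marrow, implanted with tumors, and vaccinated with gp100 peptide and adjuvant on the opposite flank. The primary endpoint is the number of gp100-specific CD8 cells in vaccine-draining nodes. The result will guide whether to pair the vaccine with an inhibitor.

Taken at face value, low counts could wrongly suggest that iNOS aids expansion, since irradiated deficient hosts may fail to trap lymphocytes even when intact knockouts can. Evidence is sparse, so we will check directly. Both chimera types and unirradiated mice of both genotypes will have unvaccinated controls. Within each group, we will divide vaccinated by unvaccinated geometric mean node counts, for total and bystander cells. We will interpret the endpoint, against the intact mice, only if these ratios are comparable. A ratio near one while controls swell leaves the host contribution unresolved.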